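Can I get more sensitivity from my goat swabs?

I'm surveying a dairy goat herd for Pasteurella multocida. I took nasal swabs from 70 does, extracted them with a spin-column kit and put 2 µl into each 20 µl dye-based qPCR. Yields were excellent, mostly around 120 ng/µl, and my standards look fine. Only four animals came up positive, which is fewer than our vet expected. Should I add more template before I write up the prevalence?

Try less template first. Nasal swabs pick up mucus, debris and host cells, and columns do not reliably remove inhibition. A tenfold dilution costs about 3.3 cycles, but an inhibited reaction can be delayed much longer or fail altogether. Diluting can therefore multiply your positives severalfold. Clean standards cannot reveal this problem.

1. Check your DNA input. You are loading about 240 ng, and roughly 200 ng per 20 µl is a warning sign. That cutoff is unvalidated, and background DNA is only a suspected cause.
2. Mix 5 µl of each extract with 45 µl of nuclease-free water. Run neat and diluted wells together for all 70 goats, especially the negatives.
3. Call a goat positive if either well amplifies with the correct melt peak.
4. Subtract neat Cq from diluted Cq. An uninhibited sample gives the magnitude of your standard curve's slope, about 3.3. Clearly smaller or negative differences indicate inhibition.
5. Choose your working dilution by comparing dilution-only with neat-only positives. The worst samples have no neat Cq, so averaging the differences hides them.
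6. Quantify inhibited samples from the diluted well and multiply by ten. Use a further dilution or a spiked control to check for remaining inhibition.
7. Check a subset, including negatives, by conventional PCR and sequencing. A band alone could come from a related bacterium.

Even then, report nasal results as detectable shedding, because they may miss most carriers. For prevalence, ask your vet to pass a long swab ventromedially into the nasopharynx, judging depth by the distance from the nostril to the inner corner of the eye. Expect more target, less background DNA and less inhibition there.

The evidence is thin and comes from a mycoplasma assay in sheep, so let your paired wells decide. If the differences are near 3.3 and nothing is rescued, stay with neat DNA.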